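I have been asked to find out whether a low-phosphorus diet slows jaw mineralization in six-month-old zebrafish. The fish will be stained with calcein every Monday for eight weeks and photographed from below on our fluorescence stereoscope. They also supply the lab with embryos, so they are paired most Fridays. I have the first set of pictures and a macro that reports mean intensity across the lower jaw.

That macro will count skin along with bone. Adult jaws carry breeding tubercles, whose dead, keratinized caps soak up calcein. A Friday spawning could strip those caps, removing their signal within a day, and they would not stain again for 7–14 days. Monday's dip would look like a dietary effect. Baseline subtraction cannot remove something that keeps changing.

With only a stereoscope, I need to exclude them by position. At each session I will map the disc and row on both sides, in both sexes, using reflected light, fluorescence and a side view. After week eight I will align each fish's maps and exclude every spot that ever held a tubercle, stained or not, plus a margin covering its glow. The bone and background regions both go outside that mask.

Then I will calculate F = (mean bone − mean background) / mean fluorescent reference, taking uptake as poststaining F minus prestaining F.

I don't know how much the caps contribute, so I will compare masked and unmasked values and check against endpoint histology.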